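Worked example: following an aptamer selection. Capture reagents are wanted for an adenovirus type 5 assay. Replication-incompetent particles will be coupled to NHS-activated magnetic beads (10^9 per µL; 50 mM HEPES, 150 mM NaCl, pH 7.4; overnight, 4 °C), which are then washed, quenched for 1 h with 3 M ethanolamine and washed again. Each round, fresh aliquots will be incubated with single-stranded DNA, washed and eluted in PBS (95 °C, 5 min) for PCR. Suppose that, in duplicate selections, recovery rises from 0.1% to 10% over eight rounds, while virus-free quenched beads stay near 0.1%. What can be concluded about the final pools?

Recovery has risen a hundredfold in both selections, while the flat control rules out enrichment for the quenched beads themselves. Could the virus be merely adsorbed and getting stripped off? NHS esters react readily with capsid lysines at pH 7.4 overnight, and each particle offers many attachment points. Any virus lost in washing would carry its DNA away, lowering recovery. Release at 95 °C is harmless, because that step is meant to free the DNA and each round uses fresh beads.

Both final pools are therefore strongly enriched for sequences that bind the immobilised adenovirus preparation, and are ready for sequencing and testing of individual capture candidates.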